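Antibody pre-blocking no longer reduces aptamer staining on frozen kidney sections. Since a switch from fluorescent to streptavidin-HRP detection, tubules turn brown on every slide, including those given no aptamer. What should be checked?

Check endogenous biotin first. Kidney tubules are rich in it and bind streptavidin directly, which could hide successful antibody blocking. Endogenous peroxidase is the other suspect. Run three sections without aptamer:

1. Apply DAB alone. Browning indicates peroxidase, so quench with 0.3% hydrogen peroxide in methanol for 20 to 30 minutes.
2. Quench, then add streptavidin-HRP and DAB. Remaining colour suggests biotin.
3. Quench, block with avidin then biotin for 15 minutes each, washing after both, then detect. Clearing confirms biotin.

If the third stays brown, dilute the conjugate further and block with biotin-free BSA, avoiding milk. Once it is clean, repeat the antibody competition, always completing the biotin block before adding biotinylated aptamer. For stubborn background, return to fluorescence or use a digoxigenin label with anti-digoxigenin-HRP.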